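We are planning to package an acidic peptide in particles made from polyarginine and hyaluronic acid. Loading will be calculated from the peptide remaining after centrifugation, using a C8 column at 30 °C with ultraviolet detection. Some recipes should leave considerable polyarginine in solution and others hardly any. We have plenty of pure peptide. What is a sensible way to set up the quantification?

Notice that your analyte will meet a great deal of surface, accompanied by different amounts of something that binds it. Supports assumed to release everything can keep a portion through numerous small interactions, and what remains can contaminate a later reading. In microbial imaging, agarose applied before fluorescent labelling raises the background, possibly by holding on to dye.

Here the column and tubing could hold peptide and raise the next sample's signal. If pure standards suffered the greatest loss, your calibration would be too shallow and good recipes would appear to load poorly.

This can happen in protamine formulations: acidic peptide carries over when protamine is scarce, sometimes despite a stronger gradient. Adding 75 µg/mL protamine to both standards and separated supernatants can control it. For polyarginine on C8, it is only a suspicion, so test it. Inject your highest standard with and without that protamine spike, following each with a protamine-only blank. If peptide appears only after the unspiked standard, adopt the same addition for every vial, always after removing particles. Leftover hyaluronic acid might precipitate with protamine, so before committing, confirm that real spiked supernatants stay clear, give separate peaks and return a known addition of peptide.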